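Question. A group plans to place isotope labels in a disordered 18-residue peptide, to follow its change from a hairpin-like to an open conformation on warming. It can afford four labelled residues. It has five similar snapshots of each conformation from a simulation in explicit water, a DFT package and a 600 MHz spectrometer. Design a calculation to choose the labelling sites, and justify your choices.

Model answer. The choice rests on two small sets of still pictures, taken in a medium that is always moving. Whether two sets can be told apart depends on their separation relative to their width. An error common to every picture changes neither, whereas a detail that varies randomly adds width. The more realistic model may therefore discriminate worse.

Each snapshot here holds one hydration pattern out of the multitude that the spectrometer averages. Retaining it can obscure most conformational differences, particularly at protons and side chains, so good labelling sites would be rejected.

The shieldings should therefore be calculated in a continuum with no explicit water, despite its low amide proton shifts. Begin with SPARTA+ or UCBShift-X, which are cheap and can resolve states at least as well as DFT. Then relax each snapshot within a frozen water shell, strip the shell, and run GIAO in COSMO (ε = 78.4). Because atom type does not predict sensitivity, compute S = |mean_A − mean_B| / √[(s_A² + s_B²)/2] for every nucleus, where s is the standard deviation within a state. The penalty from water is not found consistently across laboratories, so check it by repeating several residues with their shells. Label four residues with S above 3.29, preferably by several methods, avoiding reliance on amides that trade water for a hairpin hydrogen bond, whose continuum error may not cancel.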